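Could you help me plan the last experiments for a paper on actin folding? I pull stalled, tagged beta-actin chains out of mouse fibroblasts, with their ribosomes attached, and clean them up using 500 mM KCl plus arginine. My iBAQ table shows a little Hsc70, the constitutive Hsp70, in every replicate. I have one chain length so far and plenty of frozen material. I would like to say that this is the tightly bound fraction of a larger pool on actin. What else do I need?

You need to show that Hsc70 is on actin at all. Your wash may pull off the 40S, leaving loose ribosomal segments for it to bind. That mechanism is inferred from a single human system, so check it in yours.

Today, divide your iBAQ values by the 60S protein average. Actin should come out near one. If 40S proteins are depleted and eIF6 appears, the interface is probably open.

Next, do the crucial experiment. Move some material into HEPES, magnesium and 100 mM KCl without arginine, add 1 mM DSBU, and incubate for an hour at 25 °C. Include the whole ribosome, actin and co-purifying factors in your crosslink search. Does Hsc70's lid or substrate-binding domain reach actin, or something like eL24, far from the exit? Make sure actin gives other links, for instance to uL29.

Meanwhile, purify additional lengths identically and plot Hsc70 beside eIF6.

Claim binding if levels change with length and you find actin contacts. If levels stay flat and contacts are solely ribosomal, write "probable ribosome-associated background". Your larger cellular pool would need gentler or in-cell measurements either way.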